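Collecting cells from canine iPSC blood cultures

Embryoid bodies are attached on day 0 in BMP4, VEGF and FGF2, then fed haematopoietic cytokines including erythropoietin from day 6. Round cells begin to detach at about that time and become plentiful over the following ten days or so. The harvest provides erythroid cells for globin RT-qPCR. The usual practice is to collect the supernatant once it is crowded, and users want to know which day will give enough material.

1. Collect floating cells when they are abundant, around days 15–18, as usual. A day 7 harvest is needed when the target is CD34+CD45+ progenitors, which can vanish by day 9. This assay uses erythroid cells, which keep accumulating, so waiting helps.
2. Count viable cells and check a stained cytospin, because lines may differ in how erythroid the harvest is.
3. Pellet the cells and extract RNA. Include embryonic and fetal-type globins in the assay, since these cultures appear to be mainly primitive.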